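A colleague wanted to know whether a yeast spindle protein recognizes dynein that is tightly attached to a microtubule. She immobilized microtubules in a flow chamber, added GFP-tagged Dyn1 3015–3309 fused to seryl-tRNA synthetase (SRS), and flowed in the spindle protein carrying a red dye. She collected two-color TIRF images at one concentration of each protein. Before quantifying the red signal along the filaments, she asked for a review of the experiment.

Recruitment in these images depends on the conformation of dynein's microtubule-binding domain, which is set by the alignment, or register, of its stalk helices. Four residues can switch that register. Her 3015–3309 fusion behaves as the weak 89:82 form, even if labeled 85:82. Adding more will not necessarily help, because it can recruit less partner at equal microtubule occupancy.

She should first replace the construct. In the established mouse SRS fusion vector, she can substitute an insert encoding 23 residues of SRS's outgoing helix, Dyn1 3097–3220, and 29 residues of SRS's return helix, without flexible linkers. The SalI and HindIII sites and an N-terminal GFP are tolerated. She should express this graft at 16 °C and purify it at pH 8.0.

If the partner might contact the stalk, she should instead use 3019–3309, the 85:82 register, with a K3077C/A3250C disulfide. Full strong binding requires that bond, so her imaging buffer must be non-reducing.

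Next she should measure affinity with polymerized tubulin T in excess, fitting fraction bound = Bmax × T/(Kd + T). The graft should have a Kd near 1 µM. Her original fusion should bind roughly ninefold more weakly, though that ratio is imprecise and worth measuring herself.

If the spindle protein binds microtubules through tubulin's tails, she should remove them with fresh subtilisin (1–2 mg/ml, 60–75 minutes, 37 °C) and confirm that it no longer binds alone. Dynein will still attach. She can then titrate each fusion at fixed partner concentration and plot red signal against microtubule-bound GFP. A kinesin motor domain on the same scaffold controls for binding to SRS.

Finally, because the graft's conformation is inferred from affinity, she should confirm any state preference with the whole motor domain, comparing no nucleotide against ATP plus vanadate.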